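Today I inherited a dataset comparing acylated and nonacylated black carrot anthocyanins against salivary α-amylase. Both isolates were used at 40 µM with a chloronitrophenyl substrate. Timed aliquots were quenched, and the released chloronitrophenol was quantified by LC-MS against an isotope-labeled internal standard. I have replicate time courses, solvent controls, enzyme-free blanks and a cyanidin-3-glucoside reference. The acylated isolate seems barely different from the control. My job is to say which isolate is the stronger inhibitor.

The first thing I need to establish is how the product was detected. When chloronitrophenol is followed at 405 nm, black carrot isolates can make its release look faster than it is, even after blank subtraction. With that readout, I would want calorimetry before believing a null. These samples were separated on a column and measured by mass, however, so the product's color never enters the calculation. The labeled standard also compensates for changes in ionization. I can use the rates as they stand.

I will fit the early linear portion of each time course, subtract the blank rate, and divide by the corrected control rate. The isolate with less remaining activity ranks higher, provided the gap exceeds the uncertainty. If the acylated one matches the control, I will report no measurable effect at 40 µM, since acylation does not guarantee stronger inhibition.

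Other groups get conflicting potencies for black carrot pigments. I will therefore check the stock concentrations, compare both isolates with our reference, and limit my conclusion to these conditions.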